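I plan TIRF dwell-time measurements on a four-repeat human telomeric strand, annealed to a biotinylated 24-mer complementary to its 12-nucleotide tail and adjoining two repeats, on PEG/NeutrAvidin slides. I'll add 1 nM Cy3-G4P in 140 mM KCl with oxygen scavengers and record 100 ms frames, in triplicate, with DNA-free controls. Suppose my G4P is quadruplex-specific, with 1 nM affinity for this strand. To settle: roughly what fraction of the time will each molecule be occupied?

With 1 nM protein and a 1 nM dissociation constant, I'd ordinarily expect half occupancy, but that assumes the DNA on the slide presents a quadruplex. So let me count what remains after annealing. The 24-mer pairs with the 12-nucleotide tail and another 12 nucleotides of telomeric sequence, burying two of the four G-tracts. An intramolecular quadruplex needs all four, and only two are free.

Could potassium and G4P pull the buried repeats out? Folding would have to break about 12 base pairs, while the tail holds the complement in place to zip straight back. As a rough estimate, that costs 13 to 18 kcal/mol, against perhaps 4 to 8 gained by folding. G4P at its dissociation constant only doubles the weight of the folded state, which falls far short of closing that gap. Some molecules might be trapped folded after annealing in potassium, but I'd expect strand invasion to convert them to duplex over time. Two overhangs could in principle form a bimolecular quadruplex, but at single-molecule surface densities they are too far apart.

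I also wonder whether tethering could obstruct the protein or distort the DNA. To matter much, it would have to shift affinity severalfold, and a duplex spacer on passivated PEG normally leaves the distal end accessible. The sequence covered by the anchor is the much larger effect.

I therefore expect occupancy near zero, rather than 50%, with occasional events resembling the DNA-free controls and perhaps a few binding-competent, incompletely annealed molecules. To measure the intended interaction, I'd make the biotinylated strand complementary only to a non-telomeric tail, lengthened to about 18 to 24 nucleotides, and leave all four repeats free beyond a short spacer. That construct should be occupied roughly half the time, after allowing for bleaching and unlabelled protein.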